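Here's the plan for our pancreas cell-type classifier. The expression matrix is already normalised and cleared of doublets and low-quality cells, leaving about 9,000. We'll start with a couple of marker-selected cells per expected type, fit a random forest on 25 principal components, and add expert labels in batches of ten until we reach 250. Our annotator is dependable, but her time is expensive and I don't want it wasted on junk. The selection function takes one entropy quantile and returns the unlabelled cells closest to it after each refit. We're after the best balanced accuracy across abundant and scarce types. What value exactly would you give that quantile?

What does the quantile control? At 1.0, the function returns the cells the forest is least sure about. At 0.95, it skips roughly the top 450 of 9,000. That excluded group is larger than your whole labelling budget.

Why might I back away from the top? The most uncertain cells can be doublets or damaged cells, which waste the annotator's time. But you have already removed those. A few will survive, yet probably too few to justify skipping hundreds of cells. Could hard cells attract wrong labels? Your annotator is dependable, so that risk looks small.

Is a lower quantile just a cleaner sample of the same cells? I don't think so. It probably has a different mix of types. Scarce or unseeded populations often split the trees' votes widely, which puts them near the top. Further down, I expect more mildly ambiguous cells from abundant types. Balanced accuracy weights every type equally, so missing the scarce ones is expensive.

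Is entropy trustworthy with only two seeds per type? It will be noisy at first. But marker-based seeding gives each expected type a foothold, and the forest is refitted about twenty times. Could a batch contain ten near-identical cells? Sometimes it will. Once they are labelled, that region's uncertainty should fall, so the waste is limited. Could 25 components hide a rare type? Possibly, but changing the quantile would not recover it.

None of these concerns gives me a good reason to avoid the most uncertain cells. I am fairly confident in ordinary maximum-entropy sampling for this cleaned dataset. Set the quantile to 1.0 and go ahead as planned.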